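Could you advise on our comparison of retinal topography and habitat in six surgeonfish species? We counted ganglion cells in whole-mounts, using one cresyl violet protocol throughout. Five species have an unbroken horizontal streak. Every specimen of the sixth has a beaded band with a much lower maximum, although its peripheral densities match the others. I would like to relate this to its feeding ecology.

Treat the beading as a suspected preparation artefact for now. If that species has thicker vitreous, your protocol could leave some along every specimen's meridian. Weak staining there can fragment a streak and lower its apparent maximum by half or more while sparing peripheral counts.

Check each band's staining against its own periphery. Where the band is paler, prepare another retina, removing the central vitreous thoroughly without damaging the cell layer. Pursue an ecological explanation only if beading persists across clean, evenly stained retinas, with dark, sparse cells in the gaps.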